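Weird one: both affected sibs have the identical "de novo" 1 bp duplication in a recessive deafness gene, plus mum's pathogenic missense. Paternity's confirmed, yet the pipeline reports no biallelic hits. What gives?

The duplication almost certainly came from dad, assuming it's real. The same mutation arising independently in two children is very unlikely, and the pipeline misses the pair because it wants one variant called in each parent. There are three explanations worth checking:

- Dad is an ordinary carrier whose call was missed. This is my first bet, as 1 bp duplications often sit in homopolymers, where slippage, low depth, filtering or a different indel position can hide them. Joint calling and left-aligning with bcftools norm may fix it.
- Dad is mosaic. This becomes the favourite if he has good coverage with few or no duplication reads. Deep amplicon sequencing or droplet digital PCR can detect it, ideally in sperm, since negative blood doesn't exclude it.
- The duplication is an artefact in both sibs. Suspect this if their allele fractions are low, the reads are strand biased, or unrelated samples from the run show it too.

The quickest way to separate these is to open all four BAMs and a couple of unrelated controls in IGV. Check dad's actual read counts whatever his genotype quality, since a reference call on six reads means little and even a confident one can be wrong beside a repeat. Then confirm by bidirectional Sanger in the family, remembering that it can miss mosaicism below roughly 15 to 20% of alleles.

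If dad is negative, establish phase before calling it solved, because mosaicism in mum could put both variants on her copy. Use read pairs if the variants are close, or long reads otherwise. If the duplication proves false, look for a paternal deletion or splice variant in the same gene.

Once it's confirmed in trans and classified as pathogenic, report the pair manually. Recurrence risk is 25% if dad is a full carrier, and anything up to that if he's mosaic. It's also worth having the pipeline build pairs from the variants affected sibs share, across all genes, using the parents afterwards to rank and phase, so that apparent de novos stay in. Then rerun your unsolved families, expecting some extra artefacts and pairs in cis to weed out.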